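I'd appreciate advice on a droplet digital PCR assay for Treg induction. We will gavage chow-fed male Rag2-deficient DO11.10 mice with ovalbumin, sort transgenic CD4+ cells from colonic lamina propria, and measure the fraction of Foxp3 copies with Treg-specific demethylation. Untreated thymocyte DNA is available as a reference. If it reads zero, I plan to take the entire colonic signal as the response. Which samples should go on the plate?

Your essential reference is identically sorted colonic cells from vehicle-gavaged males on the same chow. Even without ovalbumin, this strain's gut Foxp3+ percentage can outstrip wild type while Tregs are missing from thymus and sparse in spleen. Those background cells resemble wild-type Tregs in demethylation, so your assay would count them too.

As findings differ among laboratories, check your untreated colony by flow cytometry, comparing Foxp3 in live transgenic CD4+ cells from colon and spleen. Then run both colonic groups together and report the treated demethylated fraction minus the vehicle fraction.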